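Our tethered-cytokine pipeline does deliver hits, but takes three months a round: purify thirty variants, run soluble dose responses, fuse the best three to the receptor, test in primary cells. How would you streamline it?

I'd drop the purification and screen the variants directly as receptor fusions. Soluble potency can rank fusions backwards: a weak variant can sustain signaling while a potent one stays near baseline, possibly because tight binding triggers receptor internalization and degradation. So you may currently be discarding your best fusions.

Order all thirty, including the weak ones, as gene fragments and clone them by Golden Gate into one lentiviral backbone carrying the receptor, a surface tag and a reporter. Cross each with two or three linkers of different length and composition, because the best linker depends on the ligand. Make virus in plates and transduce a cytokine-dependent line at under 30% positive, so most transduced cells carry one copy. Include your best existing fusion, an inactive cytokine fusion and receptor alone, both starved and cytokine-fed.

Rank by reporter enrichment over a week without cytokine, since one positive phospho-STAT reading can pass a fusion that won't sustain cells. Read phospho-STAT and surface expression when the reporter first appears and around day three. The untransduced cells in each well give you a free check for signaling to neighbors. Then take the best five or six into primary cells from two or three donors, and purify only winners that need biochemical characterization. Allow roughly two weeks each for cloning, screening and validation.

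If your primary cells transduce well, skip the line. For hundreds of variants, switch to pooled selection and sequence the variants themselves, since lentiviral recombination can uncouple distant barcodes.

Before committing, run a previous round's variants through the new screen, including some weak rejects. Weaker isn't always better, and the reversal is uncertain beyond orthogonal IL-2 in mouse Tregs.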